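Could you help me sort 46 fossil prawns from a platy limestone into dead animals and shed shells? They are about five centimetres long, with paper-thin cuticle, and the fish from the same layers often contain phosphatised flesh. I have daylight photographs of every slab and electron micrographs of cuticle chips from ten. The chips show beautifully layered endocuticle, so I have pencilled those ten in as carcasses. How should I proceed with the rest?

A prawn leaves many shed shells and one corpse, and all can fossilise with their layering intact. Decapods resorb inner cuticle before moulting, but thin-shelled moults can keep even the fine inner laminae. Your ten are therefore indeterminate for now, and not even probable carcasses. Only a corpse brings muscle into the sediment, so build the plan around that.

First confirm that comparable prawns from these layers routinely preserve muscle. Otherwise its absence tells you nothing.

Then search all 46 in daylight and under 365 nm ultraviolet. Cuticle glows too, so check apparently empty bodies with emission spectra from several spots of about one square millimetre, through a 410 nm long-pass filter. Divide each spectrum by its maximum and compare it with known muscle and cuticle from your limestone.

Muscle means carcass. A well-exposed body verified as empty is a moult, most securely when only the carapace is missing and burial was quiet and quick. Leave the others indeterminate.

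How often moults keep their layering is poorly known, so revisit your micrographs once the specimens are independently classified.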